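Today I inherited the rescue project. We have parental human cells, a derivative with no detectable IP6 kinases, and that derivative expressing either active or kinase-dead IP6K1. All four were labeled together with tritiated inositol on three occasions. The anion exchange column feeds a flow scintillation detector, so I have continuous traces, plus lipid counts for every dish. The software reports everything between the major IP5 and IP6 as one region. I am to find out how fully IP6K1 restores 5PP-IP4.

I need to redraw that region first. It includes an earlier peak of I(2,3,4,5,6)P5 or I(1,2,4,5,6)P5, which can climb when IP6Ks are lost, while the 5PP-IP4 peak drops. Their sum could hide both loss and rescue. I'll locate each with a standard and give it its own window. If the flow cell blurs them, I'll need reruns with fine fractions.

A different detector won't remove material that co-elutes with 5PP-IP4. The parental peak may well be mostly IP6K-dependent, but I expect something to remain in the null. Provided the null lacks IP7 and IP8, I'll treat that as an unidentified floor.

Using lipid-normalized areas within each experiment, I'll calculate:

Fraction restored = (rescue − null) / (parental − null).

Simply dividing rescue by parental would credit even the dead kinase with making product.

I'm assuming the floor is equal in all four lines. If it is higher in the null, I'll underestimate the parental pool. This behavior isn't established across cell lines or gradients, so our own traces must set the floor.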